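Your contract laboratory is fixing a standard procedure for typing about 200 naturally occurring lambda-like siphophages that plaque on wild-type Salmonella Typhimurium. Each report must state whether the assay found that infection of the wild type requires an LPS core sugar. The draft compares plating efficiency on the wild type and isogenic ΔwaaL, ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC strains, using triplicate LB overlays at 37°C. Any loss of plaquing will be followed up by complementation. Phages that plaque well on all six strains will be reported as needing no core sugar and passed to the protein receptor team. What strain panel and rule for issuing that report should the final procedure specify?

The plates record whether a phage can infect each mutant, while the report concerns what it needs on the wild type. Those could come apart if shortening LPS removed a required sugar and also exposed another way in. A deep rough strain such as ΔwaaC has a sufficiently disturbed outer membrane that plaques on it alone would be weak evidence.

Do the milder mutants escape that objection? All five lack O antigen, the layer that can shield outer membrane proteins. If losing it opens another entrance, that entrance is open throughout the series, and five agreeing results share one confound. A phage could need a core sugar on the wild type and still pass every test.

Separating the effects takes a strain that loses a core sugar but keeps O antigen. Backbone cuts cannot do that, whereas removing a side branch might. That ΔwaaB, lacking the branch galactose, can stay smooth is an empirical matter which the structure alone would not guarantee, and an LPS gel would show it. A phage can indeed fail on this strain while plaquing on the truncations, though the evidence is thin and the frequency unknown.

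Add ΔwaaB, with its O-antigen ladder confirmed, because the draft risks false negatives. Report a core requirement when plaquing is lost there and restored by complementation, whatever the rough strains show. Refer phages plaquing on all seven as "no core requirement detected; other core sugars than the branch galactose remain untested in smooth cells."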